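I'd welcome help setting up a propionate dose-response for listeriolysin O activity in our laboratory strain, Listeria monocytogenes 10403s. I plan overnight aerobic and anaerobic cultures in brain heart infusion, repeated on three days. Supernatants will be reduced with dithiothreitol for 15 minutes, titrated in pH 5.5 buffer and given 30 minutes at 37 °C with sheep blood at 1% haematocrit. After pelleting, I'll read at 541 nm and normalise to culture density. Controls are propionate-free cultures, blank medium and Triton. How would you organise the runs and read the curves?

A shift in the lysis curve will report a change in secreted listeriolysin O activity: the more dilution needed to reach half lysis, the more activity present. Each day, split one starter across both atmospheres, with zero and four or five propionate concentrations in pH-matched medium. Record OD600 at harvest, keep supernatants on ice and assay twofold dilutions together using one blood lot.

Set blank medium to 0% and Triton to 100%, fit each curve, and divide the reciprocal dilution giving 50% lysis by OD600. Report curves that never reach half lysis as below the limit. Analyse log titres for dose, atmosphere and their interaction, with day as a block, and show growth alongside.

Could the response be peculiar to a laboratory strain? That would matter if you were generalising to environmental isolates, but your question concerns 10403s, a standard reference with functional listeriolysin O regulation, and every culture shares that background. Go ahead, and read reproducible shifts from each atmosphere's propionate-free control as your strain's dose-response.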